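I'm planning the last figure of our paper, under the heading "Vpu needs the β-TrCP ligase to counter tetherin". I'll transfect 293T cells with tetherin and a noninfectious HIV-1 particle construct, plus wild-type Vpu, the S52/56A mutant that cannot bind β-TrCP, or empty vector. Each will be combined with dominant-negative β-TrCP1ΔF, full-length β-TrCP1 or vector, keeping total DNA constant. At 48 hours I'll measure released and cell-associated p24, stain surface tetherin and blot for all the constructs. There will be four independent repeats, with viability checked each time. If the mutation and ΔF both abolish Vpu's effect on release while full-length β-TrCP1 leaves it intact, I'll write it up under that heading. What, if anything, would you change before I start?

Starting with the transfection, constant DNA and blots for every construct should expose unequal expression, and the viability checks cover gross toxicity. Measuring both released and cell-associated p24 separates poor release from poor production. Surface staining shows whether tetherin has moved. I would leave all that alone.

Once Vpu is made, serines 52 and 56 are phosphorylated and can recruit β-TrCP. But that stretch of the tail also helps Vpu engage clathrin adaptors, which can divert tetherin from budding sites without destroying it. The double mutant could therefore fail through lost trafficking, even if the ligase were dispensable for release, a point on which results differ between labs.

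ΔF looks like an independent test, but it binds those same phosphoserines. Unable to join the rest of the ligase, it may simply sit on Vpu and keep the adaptors away. Both treatments would then abolish release enhancement by disabling one small region with two jobs.

Full-length β-TrCP1 is a sensible control for that, since it binds there too. However, it can enter working ligases, dispose of its substrates and be turned over itself, whereas ΔF may accumulate in dead-end complexes. Similar bands would be reassuring, but would not show that the two occupy Vpu equally. Your predicted pattern could thus appear whether or not the heading is true.

I would add a combined knockdown of β-TrCP1 and β-TrCP2, since either can serve Vpu, alongside a nontargeting control in your three Vpu conditions. This removes the ligase's access while leaving the tail intact and uncovered. Check that depletion is functionally sufficient by showing that Vpu no longer degrades coexpressed CD4. Keep the heading only if knockdown also removes Vpu's effect on release, because otherwise your evidence supports a requirement for the serine motif. I am fairly sure this addition is needed for the claim, and much less sure that the ligase will prove essential.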